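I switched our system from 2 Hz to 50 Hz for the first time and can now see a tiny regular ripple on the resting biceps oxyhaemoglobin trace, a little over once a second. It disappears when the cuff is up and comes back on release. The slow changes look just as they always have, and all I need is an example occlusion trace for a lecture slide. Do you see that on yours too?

That ripple is the heartbeat, and it's normal to see it at 50 Hz. Each beat briefly increases the volume of arterial blood under the probe, and because that blood is almost fully saturated, it shows mainly in oxyhaemoglobin. A little over once a second fits a resting pulse, and its disappearance under the cuff is a good sign that you've stopped arterial inflow. At 2 Hz you were sampling too slowly to resolve it.

Your trace is fine for the slide as it is. If you'd like a smoother line, a two-second moving average will remove most of the ripple with little effect on the slow changes. I'd leave it in and mark cuff inflation and release, since the vanishing pulse shows students that the occlusion worked.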